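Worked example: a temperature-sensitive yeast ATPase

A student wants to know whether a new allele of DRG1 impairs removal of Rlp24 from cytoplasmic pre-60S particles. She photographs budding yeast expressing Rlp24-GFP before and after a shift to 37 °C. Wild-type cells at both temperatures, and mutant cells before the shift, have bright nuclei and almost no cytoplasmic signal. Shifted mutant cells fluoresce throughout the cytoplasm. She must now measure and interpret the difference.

Cytoplasmic fluorescence is the sum of free and particle-bound protein. When that sum is large to begin with, a loss of free protein can conceal increased retention on particles. Arabidopsis RPL24C-YFP illustrates the danger: it starts strongly cytosolic and dims there when release fails, so the block is scored with a normally nucleolar downstream factor, YFP-NOG1-1.

The student's controls have almost no cytoplasmic signal. There is therefore no large starting pool to obscure a gain, and Rlp24-GFP itself is an appropriate reporter.

She should use images acquired with identical settings, outline the cytoplasm while avoiding the nucleus and vacuole, and subtract background from each mean. She then compares mutant and wild type at each temperature, using independent cultures to estimate normal variation. A background-corrected ratio of cytoplasm to nucleus may accompany this measurement, although nuclear loss can raise it without any cytoplasmic gain.

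An increase confined to the shifted mutant is read in the ordinary way, as evidence of impaired Rlp24 release. Gradient fractionation of cytoplasmic extracts can establish that the additional protein resides on 60S particles.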